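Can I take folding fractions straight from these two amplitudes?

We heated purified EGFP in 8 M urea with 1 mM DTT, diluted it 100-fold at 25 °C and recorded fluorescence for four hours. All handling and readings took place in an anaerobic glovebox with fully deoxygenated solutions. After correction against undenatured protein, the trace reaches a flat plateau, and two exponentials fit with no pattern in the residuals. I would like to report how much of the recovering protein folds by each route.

Best answer: Yes, the usual calculation is right for your experiment.

The time to hesitate is when a fluorescent protein refolds in aerated buffer. A purified stock can apparently include immature molecules, which fold and then become fluorescent for the first time. That adds a slow phase, which has to be compared with an independently measured maturation rate before anyone counts it as folding.

However, completing the chromophore requires molecular oxygen, and you worked in a glovebox with deoxygenated solutions. Any immature molecules in your sample stay dark. The signal you see comes from chromophores that were already mature and survived unfolding. Your flat plateau and patternless residuals also give you no reason to add another term.

Keep the fit F = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)]. Report both rates, with A1/(A1 + A2) as the fast fraction and A2/(A1 + A2) as the slow fraction. By convention, these represent parallel routes from correct and incorrect proline isomers. Include the uncertainties, and mention the anaerobic conditions in your methods.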